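Air-exposed lung cultures are used to measure how readily inhaled particles cross a cell layer. Different lines, however, lie under different depths of their own fluid. A longer journey through it may make the cells beneath seem less permeable.

Multistep regression is used to measure how strongly neural activity spreads. Applied to slow calcium imaging, it reads low when few neurons are recorded, so better-sampled animals score higher. With either method, groups can be separated by a quantity nobody meant to compare.

**Worked case**

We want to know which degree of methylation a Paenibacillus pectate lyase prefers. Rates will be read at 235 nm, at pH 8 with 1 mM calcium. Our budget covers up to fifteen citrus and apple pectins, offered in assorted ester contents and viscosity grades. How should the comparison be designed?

The catalogue varies two things together, and the rate may follow either. Viscosity reflects chain length, which enters this comparison much as fluid depth and neuron count enter theirs. Short chains often accompany faster cleavage, so a degraded product could create a false optimum.

Length can predict activity even better than methylation. Buy all fifteen, including different grades of similar ester content, and measure methylation and number-average molecular weight. Regress rate on standardised size, methylation, its square and galacturonic acid content, refitting without each product in turn. Methylation often acts mainly on Km, making the optimum depend on concentration, so finish by comparing three size-matched pectins across 0.01–2 mg/mL.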